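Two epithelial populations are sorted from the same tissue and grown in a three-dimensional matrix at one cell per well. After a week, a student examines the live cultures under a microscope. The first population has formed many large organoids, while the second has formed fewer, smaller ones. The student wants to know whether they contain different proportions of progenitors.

**Does the organoid count settle the matter?**

No. Small clones escape notice, so equally common progenitors can appear unequally common. For mammary luminal cells, expect to overlook roughly half.

**What should the student do next?**

The student should dissociate every well separately, including apparently blank ones, and replate each into a secondary colony assay. Any epithelial colony marks its source well as positive.

**What should be reported?**

Frequency is positive wells divided by wells tested. Output per clone is colonies divided by the fraction replated. Reporting them separately distinguishes fewer progenitors from less productive ones.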